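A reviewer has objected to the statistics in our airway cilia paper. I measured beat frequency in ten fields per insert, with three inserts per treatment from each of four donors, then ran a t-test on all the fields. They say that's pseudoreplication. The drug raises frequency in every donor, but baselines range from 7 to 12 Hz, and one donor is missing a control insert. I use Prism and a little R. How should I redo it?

The reviewer is right: fields and inserts are subsamples, and your n is four donors. Average the fields within each insert, then the inserts within each donor and treatment, and run a two-tailed paired test on the four pairs. Pairing takes care of the different baselines. For the missing control, just average the two remaining inserts and say so.

I'd use Prism's ratio paired t-test, which suits an effect proportional to baseline. Enter control and drug in a Column table with one row per donor, and report the geometric mean ratio as a percentage increase, with its 95% confidence interval and exact P value. An ordinary paired t-test is fine if a change in hertz makes more biological sense, but choose before comparing P values. Avoid Wilcoxon, which cannot give a two-sided P below 0.125 with four pairs.

If the reviewer wants a mixed model, load lmerTest in R and fit lmer(log(cbf) ~ treatment + (1|donor) + (1|donor:treatment), data = inserts), with one row per insert mean. Keep the donor-by-treatment term, since omitting it assumes every donor responds equally and can overstate your precision. Expect much the same answer, possibly with a singular fit warning because there are so few donors.

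Plot the four donor pairs joined by lines, with insert means as paler points behind. Your P value will probably rise. If it passes 0.05, report that frequency increased in all four donors, give the interval and soften the claim. More donors would help far more than extra fields, but fix their number beforehand.

Your reply could read: "We agree and have reanalysed the data with donor as the unit of replication (n = 4). Ten fields were averaged per insert and three inserts per condition, except for one donor with two control inserts. Conditions were compared by a two-tailed ratio paired t-test." Apply the same correction to any other figures that pooled fields.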